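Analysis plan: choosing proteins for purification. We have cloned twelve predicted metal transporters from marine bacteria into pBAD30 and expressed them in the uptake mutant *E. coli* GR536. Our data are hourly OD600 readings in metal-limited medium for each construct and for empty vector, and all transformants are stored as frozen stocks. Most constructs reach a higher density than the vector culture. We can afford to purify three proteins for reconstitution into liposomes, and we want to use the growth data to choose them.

Ranking will wait until we know whether the empty vector harms the host. GR536 carries prophage ϕ80, and intact pBAD30 promotes its lysis. Disrupting the cloning site reduces that lysis, so an insert can improve growth without transporting anything. Scores relative to empty vector could therefore send three irrelevant proteins for purification, however well the replicates agree.

1. We will grow plasmid-free GR536, empty vector, and an unrelated-insert or cloning-site-deleted vector beside the candidates, adding inactive candidate mutants where feasible. This comparison matters most. If empty vector alone grows poorly, we will treat the existing gains as probable artefacts.

2. We will record OD600 about every six minutes and inspect linear plots for stalls or dips below about 0.25. Our hourly data cannot exclude lysis followed by regrowth, and logarithmic plots can obscure it.

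3. We will repeat the comparison in metal-replete medium, where a persistent collapse would argue against starvation.

4. We will centrifuge samples from around the stall and spot tenfold supernatant dilutions on soft-agar lawns of a sensitive strain and its Δ*fhuA* counterpart. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Plaques confined to the sensitive lawn support ϕ80, and genome sequencing can confirm the prophage. We will also count viable cells, since high titres can accompany nearly normal growth.

5. If the control fails, we will excise the host's FRT-flanked resistance cassettes with FLP recombinase, which reduces lysis, and adopt an inactive-insert or cloning-site-deleted reference. Because the prophage remains, this reference must be shown to track the plasmid-free host without an early collapse.

6. We will shortlist only candidates that outgrow validated controls specifically under metal limitation. Transport itself will remain unproven until uptake is measured.

We will not adjust the old readings using phage titres, because no such conversion is available. The shortlist will come from the new cultures.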